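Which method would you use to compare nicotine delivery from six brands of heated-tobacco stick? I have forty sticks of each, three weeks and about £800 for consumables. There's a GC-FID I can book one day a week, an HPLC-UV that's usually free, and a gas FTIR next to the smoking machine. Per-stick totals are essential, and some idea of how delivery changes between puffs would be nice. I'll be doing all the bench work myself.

I'd collect the aerosol on Cambridge filter pads and use the HPLC-UV. It has ample sensitivity, and you can repeat a bad batch the next day.

- Puff 55 mL over 2 s every 30 s, with vents unblocked and a fixed, reported puff count that suits each device.
- Collect one stick per 44 mm pad, ten per brand, randomised across days.
- Shake each pad and its holder wipe immediately in 20 mL methanol for 30 minutes, dilute fivefold with buffer, and filter.
- Use a high-pH-stable C18 column, starting with 10 mM ammonium bicarbonate at pH 10 and 25% acetonitrile, at 260 nm. Calibrate over 0.5 to 30 µg/mL.
- For profiles, swap pads every two or three puffs, pooling three sticks, in triplicate. The fractions should sum to your totals.

That uses nineteen sticks per brand. Spend week one on blanks, spike recovery and breakthrough to an acidified impinger, week two on totals, and week three on profiles and repeats. The budget should cover pads, standard and solvents, but borrow a column if you can.

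Switch to GC-FID, extracting in isopropanol with an internal standard, if flavourings overlap the nicotine peak. The FTIR suits true puff-by-puff work only if it already has heated sampling and a validated nicotine calibration, since developing those could swallow your three weeks. If you do use it, rely on the first three or four sticks after cleaning the line and changing the filter, because accumulating condensate can make nicotine read lower and later.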